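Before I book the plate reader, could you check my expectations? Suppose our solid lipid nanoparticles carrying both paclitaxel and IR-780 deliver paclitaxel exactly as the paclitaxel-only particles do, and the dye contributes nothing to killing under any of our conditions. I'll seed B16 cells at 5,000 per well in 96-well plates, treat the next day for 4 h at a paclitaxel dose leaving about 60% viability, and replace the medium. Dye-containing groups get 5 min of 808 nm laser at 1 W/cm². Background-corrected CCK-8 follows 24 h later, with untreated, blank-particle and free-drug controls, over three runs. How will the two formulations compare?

On your assumptions, both formulations should leave about 60% viability, since the cells receive the same paclitaxel exposure and the dye adds nothing.

What could undo that is the laser, because only the dye-containing groups receive it. Could the light alone hurt them? You're delivering 300 J/cm², which sounds like a lot, but cells and medium absorb very little at 808 nm. Water takes up roughly 2% per centimetre, so about 3 mm of medium absorbs under 1%. That works out to roughly 1–2 °C of warming over five minutes, even with no heat loss. You would need to hold the cells well above 42 °C to kill many that quickly, and they have no strong natural photosensitiser at this wavelength. Melanin in B16 cells absorbs some light, but a sparse monolayer sheds that heat readily into the medium.

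So the laser is too weak an insult to separate the groups. Expect both formulations to read near 60% of untreated, differing only by run-to-run scatter.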